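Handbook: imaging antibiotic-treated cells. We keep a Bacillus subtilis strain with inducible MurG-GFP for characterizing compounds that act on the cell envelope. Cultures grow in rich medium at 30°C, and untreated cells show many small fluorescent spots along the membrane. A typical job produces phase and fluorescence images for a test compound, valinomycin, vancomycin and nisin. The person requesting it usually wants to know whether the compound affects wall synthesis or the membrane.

Most people first count large foci and call them wall inhibition. However, all three references produce them. Even valinomycin does, because depolarization clusters the fluid membrane domains that MurG follows.

1. Use doses that slow growth by 50–70% without lysis, since lysis destroys the pattern. Valinomycin needs 300 mM KCl and a matching control.
2. Treat near OD600 0.3, because growth phase affects localization. Image phase-dark cells at 10 and 30 minutes.
3. Score large foci, small foci and cytosolic signal separately. This matters most, because the drugs differ outside the large foci. Small foci survive valinomycin, although they dwindle with time. Vancomycin abolishes them, and nisin also releases MurG into the cytosol.
4. Check depolarization with both DiSC3(5) and GFP-MinD, since either alone can mislead.
5. Overlay GFP-MreB images taken 30 seconds apart. Complete overlap of unclustered, membrane-bound signal indicates arrested wall synthesis.

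Rest conclusions on steps 4 and 5. The MurG patterns are qualitative and come from one drug per class, so always run the references alongside.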